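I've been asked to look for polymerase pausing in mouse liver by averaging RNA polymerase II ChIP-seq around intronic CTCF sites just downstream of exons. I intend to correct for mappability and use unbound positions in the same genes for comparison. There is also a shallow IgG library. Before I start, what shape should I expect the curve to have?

I should expect a two- to threefold bump even without pausing, because these sites are over-represented in input chromatin. My unbound positions, mappability correction and shallow IgG can all miss that. I need input of matching preparation and similar depth, plotted separately at both sets of sites. Dividing non-duplicate ChIP counts by non-duplicate input counts should flatten the bump while keeping the real peak at transcription start sites. If anything remains at CTCF, I'll check for an input dip and require a sense-strand GRO-seq peak there before calling it a pause.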